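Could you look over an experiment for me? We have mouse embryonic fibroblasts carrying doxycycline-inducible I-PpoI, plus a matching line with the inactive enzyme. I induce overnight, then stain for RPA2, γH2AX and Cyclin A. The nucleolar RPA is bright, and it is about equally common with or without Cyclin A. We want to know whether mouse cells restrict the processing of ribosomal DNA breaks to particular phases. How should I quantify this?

Collect earlier samples before you quantify anything. In human cells given I-PpoI mRNA, S/G2 cells resect within two hours and G1 cells follow from about four, perhaps because recutting keeps breaks open. Overnight induction could have erased a similar gap in yours.

Those hours may not transfer to mouse cells or doxycycline induction. Start with 0, 1, 2, 4 and 6 hours, extending the series if expression is slow. Make your main comparison at the first time when both groups have clear, comparable γH2AX and the Cyclin A-positive cells have RPA above the inactive-enzyme background.

Include foci inside nucleoli and on their rims. In each group, plot the fraction of damaged cells that are RPA-positive against time. Check that MRE11 inhibition reduces the signal and that RPA2 is phosphorylated on Ser4/Ser8.

An early gap that later closes means prompt resection depends on phase, with G1 resection emerging after long exposure. It will not tell you why G1 lags. For now, your slides show only that both groups can eventually accumulate RPA.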